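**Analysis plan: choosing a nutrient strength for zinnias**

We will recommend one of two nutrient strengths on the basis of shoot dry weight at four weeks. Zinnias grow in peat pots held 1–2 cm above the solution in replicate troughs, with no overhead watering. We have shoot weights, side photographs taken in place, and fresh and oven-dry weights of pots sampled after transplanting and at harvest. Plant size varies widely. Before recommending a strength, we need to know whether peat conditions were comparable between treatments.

Each pot's moisture develops according to how its roots descend. Peat dries until roots cross the gap, but just three clinging together can then wick it above 70% water by volume. Identically mounted pots may therefore contain dry peat or wet, poorly aerated peat, and treatment means can hide both.

1. We will score the photographs for no roots in solution, separate roots, or a continuous wet bundle.
2. We will calculate percent water as 100 × grams lost on drying / pot volume in cubic centimetres. Unconnected pots may fall below 30%, while separate roots justify no assumed value.
3. We will tabulate class frequencies and moisture by treatment and date, stating where roots formed a capillary connection.
4. We will compare shoot weights overall and within classes, keeping troughs as the replicates.

If bundle frequency differs between treatments, our recommendation will note that wetting may contribute to the growth difference. That link is uncertain, because wetness has not been disentangled from peat compaction, and nutrient strength could itself alter rooting.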